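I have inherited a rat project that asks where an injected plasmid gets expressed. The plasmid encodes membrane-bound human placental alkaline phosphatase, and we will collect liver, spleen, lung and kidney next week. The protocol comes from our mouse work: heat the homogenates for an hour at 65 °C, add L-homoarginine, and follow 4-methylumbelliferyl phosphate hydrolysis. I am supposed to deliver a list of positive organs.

I cannot assume that whatever survives this treatment is reporter. Mouse kidney can keep high endogenous phosphatase activity through both the heat and the inhibitor. That evidence is limited and may not carry over to rats, so I need to measure their background myself. I will run every organ from several vehicle-injected rats alongside the treated ones, subtract the vehicle mean organ by organ, and fix tissue for staining. Kidney makes my list only if it exceeds vehicle kidney and staining or reporter mRNA agrees. Until then, I will regard a high reading as probable background.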